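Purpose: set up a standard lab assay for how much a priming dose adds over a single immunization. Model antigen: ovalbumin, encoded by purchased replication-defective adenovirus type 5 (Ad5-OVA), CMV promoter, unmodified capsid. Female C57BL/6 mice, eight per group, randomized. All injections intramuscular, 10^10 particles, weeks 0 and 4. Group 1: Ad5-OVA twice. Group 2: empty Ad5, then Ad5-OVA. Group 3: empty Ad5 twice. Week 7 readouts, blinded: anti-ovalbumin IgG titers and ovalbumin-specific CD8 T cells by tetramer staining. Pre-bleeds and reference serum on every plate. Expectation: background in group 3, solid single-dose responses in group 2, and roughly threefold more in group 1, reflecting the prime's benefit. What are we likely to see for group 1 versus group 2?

The titers and tetramer counts will register responses to ovalbumin, which the mice make only after the vector enters their cells. Equal particle doses therefore give equal antigen doses only if transduction is comparable.

Randomization, blinding and reference serum address allocation and measurement bias. Group 3 will reveal any apparent ovalbumin response caused by the vector alone, and should sit at background. Groups 1 and 2 are both sampled three weeks after their last injection, a reasonable time for either readout.

The difficulty is treating group 2 as a single immunization. Empty Ad5 lacks ovalbumin but has the same capsid, and 10^10 particles should induce neutralizing antibodies and vector-specific T cells by week 4. These mice will meet their first Ad5-OVA dose already equipped to block entry and clear transduced cells. Intramuscular delivery may allow some expression, but cannot be assumed to preserve it. A weak response would look like a modest single-dose effect while actually reflecting reduced antigen delivery, and group 3 cannot reveal this.

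Group 1 faces the same barrier at week 4, but its first dose was unimpeded. Responses to that dose should persist to week 7, and memory cells can respond to whatever antigen the second supplies. Group 1 could thus greatly exceed group 2 even if two doses were barely better than one.

I would expect group 1 to be higher, quite possibly by well over threefold, with group 2 blunted and perhaps near background. Findings on this blunting are mixed, however: it is the usual result, but antibodies have sometimes risen after prior Ad5. The size of the gap is uncertain and may differ between antibodies and T cells. Before adopting the assay, add a group given buffer at week 0 and Ad5-OVA at week 4, and use it as the single-dose comparator for measuring what the prime adds.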